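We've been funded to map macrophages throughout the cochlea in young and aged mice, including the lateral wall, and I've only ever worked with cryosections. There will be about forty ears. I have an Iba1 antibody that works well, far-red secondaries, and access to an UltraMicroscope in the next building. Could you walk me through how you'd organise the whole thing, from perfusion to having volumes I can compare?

I'd use iDISCO+ on decalcified cochleae, with Iba1 in far red and 488 autofluorescence for anatomy. First test your antibody on methanol-treated cryosections, switching to methanol-free pretreatment if it fails. Then pilot two ears per age, and run balanced batches of eight to ten, each timed to a microscope booking.

Perfuse with PBS and 4% PFA, open the windows and apex, and postfix overnight at 4°C. Decalcify in 10% EDTA, changed daily, for about a week, keeping both ages identical. Dehydrate in methanol and bleach overnight in 5% peroxide, since strial pigment shadows the lateral wall. Rehydrate, then permeabilise and block for two days each. Avoid rocking, which can rupture the organ of Corti.

Start with Iba1 at your section concentration for a week at 37°C, then secondary for four days, washing for a day or two after each. Embed in agarose for handling, dehydrate, delipidate in dichloromethane and clear in DBE. Image within a week, because with longer in DBE the stria can develop far-red background that swamps Iba1. If cleared ears must wait several weeks, clear in ethyl cinnamate instead, checking that strial macrophages remain visible.

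Image at about 1 to 2 µm per pixel with 2 to 3 µm steps, keeping orientation and settings fixed and mixing ages within sessions. Include aged no-primary controls, because lipofuscin can mimic macrophages, and rescan them over time to check your strain's storage limit.

Outline the stria, ligament, ganglion and spiral lamina blind in Imaris or napari, and compare cells per tissue volume by turn, treating each mouse as one replicate. Keep a few opposite ears for cryosections, to validate counts and resolve fine processes.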